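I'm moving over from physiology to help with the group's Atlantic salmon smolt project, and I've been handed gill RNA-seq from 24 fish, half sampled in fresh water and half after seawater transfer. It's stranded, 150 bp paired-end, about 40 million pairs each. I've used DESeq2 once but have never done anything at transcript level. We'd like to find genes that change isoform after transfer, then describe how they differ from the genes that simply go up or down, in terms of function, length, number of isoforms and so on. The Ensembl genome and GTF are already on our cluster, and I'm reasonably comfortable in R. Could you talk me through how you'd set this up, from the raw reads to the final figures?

I'd quantify with Salmon, then test isoform usage with IsoformSwitchAnalyzeR and gene expression with DESeq2.

1. Run FastQC and MultiQC, trimming adapters with fastp if needed.
2. Extract transcripts with gffread and build a Salmon index with the genome as decoy. Quantify with `-l A --gcBias --seqBias --numGibbsSamples 30`.
3. Import with tximport and check a PCA for outliers, tank and sex effects. Seawater fish should show NKA alpha 1a falling and alpha 1b rising.
4. Run DESeq2 on genes, including relevant covariates.
5. Filter to transcripts with about 10 counts in at least six fish, then run the satuRn switch test, requiring FDR below 0.05 and an isoform fraction change above 0.1.
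6. Classify genes as switching, differentially expressed, both or neither. Compare only genes eligible for both tests.
7. Compare length and isoform number by regression, adjusting for expression, because switches are easier to detect in abundant, isoform-rich genes. First tabulate transcripts per gene in the unfiltered GTF. Ensembl's salmon release 112 stops at ten, possibly a technical cap, so ten may mean "ten or more". If yours does too, report each group's fraction at ten, and compare isoform counts by rank, once without those genes and once with them tied at the top.
8. Use the eligible genes as your GO background in clusterProfiler.
9. Plot the PCA, group overlap, feature distributions, enrichment and top switches.

Salmon's duplicated genome makes some read assignments uncertain, so check top hits with Swish, which uses the Gibbs samples, then IGV and isoform-specific qPCR. If you see many unannotated junctions, extend the annotation with STAR and StringTie and requantify.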